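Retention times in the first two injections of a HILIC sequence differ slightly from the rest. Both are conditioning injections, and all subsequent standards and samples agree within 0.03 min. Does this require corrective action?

No, this doesn't require corrective action. The conditioning injections are doing their job, and agreement within 0.03 min for everything afterwards shows that the column has settled.

Small shifts at the start are normal in HILIC, because the water layer and buffer on the stationary phase take a few gradient cycles to reach a repeatable state. Keep both conditioning injections, exclude them from calibration and system suitability calculations, and process the batch as usual, provided your other acceptance criteria are met.

If the shift ever extends into the first standard, for example with a new column or after storage, add another two or three conditioning injections using a pooled sample and the full gradient.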